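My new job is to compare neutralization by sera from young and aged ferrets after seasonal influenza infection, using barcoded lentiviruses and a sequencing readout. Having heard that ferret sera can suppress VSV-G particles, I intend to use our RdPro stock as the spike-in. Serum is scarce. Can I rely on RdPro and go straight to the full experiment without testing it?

Is RdPro a workable spike-in? Yes. Is it the right first choice for these animals? Yes. Can I skip testing it? No. Ferret sera that inhibit VSV-G are said to spare it, but that advantage has not been firmly demonstrated, and my sera and preparation could behave differently.

The arithmetic is certain. Any loss of spike-in infectivity raises the apparent infectivity of every test virus, so I would underestimate neutralization. Sequencing proportions alone would not tell me that the standard had dropped.

One plate will answer the question. I'll take three sera covering both ages, process them as for the main run, and titrate them against RdPro alone in duplicate. The series will begin at my strongest planned serum concentration, with no-serum wells as the baseline. If infectivity sags, VSV-G gets the same test. If that sags too, I'll check the cells' viability and normalize to neither.

I'm setting aside serum for that plate today. If RdPro holds steady, it goes in at about 1% of the viral DNA recovered without serum.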